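A protein chemist would take it for granted that maleimide dye ends up on cysteine. I've been reading that when the cysteine is tied up in a disulfide, long incubation labels amines instead, and the resulting probe still responds in binding assays. My general note is that reactive conditions can make an unplanned product that passes the routine test.

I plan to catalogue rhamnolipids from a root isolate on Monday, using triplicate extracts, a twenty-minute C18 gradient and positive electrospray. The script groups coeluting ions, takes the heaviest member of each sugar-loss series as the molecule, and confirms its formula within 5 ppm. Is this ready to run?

My script trusts an energetic step to do nothing except charge molecules or break them. The source is my labelling reaction, and the formula match is my binding assay, which an unplanned product could pass. If anything gets heavier in there, I'll catalogue it and delete the real compound as a fragment.

For rhamnolipids, that can happen: electrospray apparently adds rhamnose, probably using sugar released in the source. So the heaviest-ion rule has to go. I'll overlay pairs separated by 146.0579 Da and accept both only when they peak separately. A weak di-rhamnolipid exactly under its mono-rhamnolipid gets flagged as a suspected artifact. Before Monday's samples, I'll inject standards of both classes to confirm separation, with the pure mono-rhamnolipid at sample concentration to see whether it generates the heavier ion.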